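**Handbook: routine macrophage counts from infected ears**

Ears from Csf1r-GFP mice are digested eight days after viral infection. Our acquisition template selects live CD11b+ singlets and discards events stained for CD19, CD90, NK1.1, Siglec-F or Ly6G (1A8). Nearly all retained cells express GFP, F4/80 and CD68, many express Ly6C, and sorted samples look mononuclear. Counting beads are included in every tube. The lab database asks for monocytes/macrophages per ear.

Record these cells as monocytes/macrophages in the usual way. That label becomes unsafe when the gate admits Ly6G+ cells, which can share these markers and this appearance in inflamed skin. Our template already removes them with 1A8.

1. Set marker boundaries with fluorescence-minus-one controls, so that background is not counted.
2. Divide positive cell events by bead events and multiply by beads added, which corrects for partial acquisition.
3. Divide by the fraction of the digest stained, because the database expects a whole-ear count.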